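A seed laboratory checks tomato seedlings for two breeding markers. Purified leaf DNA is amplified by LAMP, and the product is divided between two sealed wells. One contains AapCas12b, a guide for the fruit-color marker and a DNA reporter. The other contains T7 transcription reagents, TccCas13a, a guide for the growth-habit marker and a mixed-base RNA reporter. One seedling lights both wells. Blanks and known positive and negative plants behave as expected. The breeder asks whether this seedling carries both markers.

**When could these enzymes give a misleading double positive?**

In a shared reaction, activated AapCas12b can cut the mixed-base RNA reporter, although it spares poly(U). Laboratories differ on whether this causes false signals, so shared mixtures should be checked with the Cas12b target alone.

**Could that happen here?**

No. The product was divided before detection, so AapCas12b never meets the RNA reporter.

**What should the laboratory report?**

It should read each well against its controls as usual and report both markers as present. The enzymes and reporters can stay as they are.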